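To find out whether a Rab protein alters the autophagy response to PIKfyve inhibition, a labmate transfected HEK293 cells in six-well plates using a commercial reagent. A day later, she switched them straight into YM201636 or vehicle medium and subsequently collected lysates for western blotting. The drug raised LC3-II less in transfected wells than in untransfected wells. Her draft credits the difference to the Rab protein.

A blot reports the response to dissolved drug, and YM201636 can precipitate with the transfection reagent that survives one medium change. Her transfected wells may therefore have been underdosed. Before crediting the Rab, she should rerun the experiment, giving all wells three or more gentle 2 mL washes with warm complete medium, followed by inhibitor diluted in unused medium. This advice comes from bench observation, so she should inspect for particles before lysis and include a mock transfection. If that control also responds weakly, more washing comes before more drug.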